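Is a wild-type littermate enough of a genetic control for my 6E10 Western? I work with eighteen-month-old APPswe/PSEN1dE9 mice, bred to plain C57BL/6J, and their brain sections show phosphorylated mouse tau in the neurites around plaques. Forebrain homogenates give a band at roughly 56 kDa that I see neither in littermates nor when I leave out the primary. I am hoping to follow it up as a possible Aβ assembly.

Yes, keep your littermates as the control and carry on. An extra tau-only transgenic is needed when a model expresses human tau alongside human APP, because mutant human tau brain can give a 6E10 band near 55 kDa. That possible cross-reaction is unconfirmed, and the extra lane checks for it. Your animals express human APP and presenilin, and the tau around their plaques is their own, so that control is unnecessary. Treat the band as a candidate, and use APP C-terminal and Aβ end-specific antibodies as usual to distinguish an assembly from an APP fragment.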